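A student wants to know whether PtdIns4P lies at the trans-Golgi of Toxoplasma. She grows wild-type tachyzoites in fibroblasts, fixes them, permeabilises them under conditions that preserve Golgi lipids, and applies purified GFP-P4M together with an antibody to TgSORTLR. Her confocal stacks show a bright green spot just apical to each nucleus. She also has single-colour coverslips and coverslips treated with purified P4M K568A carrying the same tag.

A hasty verdict that P4M created this spot would throw away usable data. To see why, follow how the image arises.

The green intensity in a pixel is approximately G = b + kL, where b is background, L is accessible PtdIns4P and k combines binding and detection efficiency. Reading G as a native map requires that the probe has not rearranged L.

That requirement can fail when living parasites strongly express a tight binder. Dense granule cargo then accumulates in an apical cluster of small vesicles, probably because the probe sequesters lipid needed for granule maturation. Building that cluster takes ongoing membrane traffic. These parasites were fixed before they met P4M, so traffic had already stopped, and ordinary colocalisation applies.

1. Check the single-colour coverslips for bleed-through, which would make the channels agree falsely.
2. Examine the non-binding K568A sample at identical settings. If it lacks the spot, the signal depends on lipid binding.
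3. Align the channels, exclude saturated images and outline each parasite, since empty surroundings can inflate correlation.
4. Write the marker intensity as R = c + mT, where T is the amount of TgSORTLR, c is background and m is its detection efficiency. Subtracting each channel's mean removes uniform background, giving g = G − mean(G) and t = R − mean(R).
5. Divide by the spread of each channel to cancel k and m. The result is Pearson's coefficient, r = Σ(gt) / √(Σg² × Σt²), which estimates how closely lipid and marker vary together.
6. Calculate r for each parasite, inspect the overlays and summarise by independent preparation.

Consistent overlap supports PtdIns4P at the trans-Golgi, within confocal resolution. The student can report it in the usual way, as the pool accessible after fixation.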